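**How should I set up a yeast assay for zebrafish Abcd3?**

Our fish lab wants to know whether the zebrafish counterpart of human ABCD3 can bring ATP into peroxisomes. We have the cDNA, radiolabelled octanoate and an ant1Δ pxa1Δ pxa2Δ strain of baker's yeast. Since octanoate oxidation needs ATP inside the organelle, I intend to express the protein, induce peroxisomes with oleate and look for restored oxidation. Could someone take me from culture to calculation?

**Best answer**

The most important change is to grow the yeast on ethanol with no added fatty acid. Cells turn oleate into oleoyl-CoA, a good substrate of human ABCD3 that apparently competes with ATP. If your fish protein shares that preference, it could look inactive even in washed cells. Ethanol induces peroxisomes less strongly but leaves enough β-oxidation to measure. Ant1p and ABCD1 controls would give you no warning, because both still work after oleate growth.

1. Put the cDNA behind CTA1 or another promoter that works without oleate. Carry an empty-vector strain through every step.
2. Preculture for at least 24 hours in selective medium with 0.5% glucose.
3. Grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, plus required supplements. Leave out Tween 80 too, since it is an oleate ester.
4. Wash and resuspend to an OD600 of 1 in 9 g/L NaCl without glucose.
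5. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for one hour at 28°C.
6. Stop with perchloric acid and collect CO₂ in NaOH overnight.
7. Calculate rate = (labelled CO₂ + acid-soluble products) / (time × cell number), and compare with ethanol-grown empty vector.

Competition has not been demonstrated with purified transporters, and switching carbon source also changes metabolism and expression. Test it for your protein by adding oleate to parallel cultures, where the gain over vector should shrink if competition occurs.

Finally, octanoate activation also needs CoA, so confirm a positive with a peroxisomal ATeam ATP sensor. Suspend those cells in MES with 2% glucose, correct for background, and subtract a nonbinding sensor's 527/475 nm emission ratio from the active sensor's ratio. Use a cytosolic sensor to verify that cytosolic ATP is comparable between strains.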